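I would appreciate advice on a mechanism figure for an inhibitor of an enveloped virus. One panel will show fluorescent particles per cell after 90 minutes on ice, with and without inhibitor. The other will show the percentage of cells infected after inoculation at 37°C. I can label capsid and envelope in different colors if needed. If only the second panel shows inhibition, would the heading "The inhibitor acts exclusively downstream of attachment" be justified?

Your two panels use different temperatures, so neither tells you how much virus binds under the conditions where infection is blocked. That gap can matter. With cytomegalovirus on fibroblasts, the decoy PDGFR-alpha-Fc cuts warm retention by half, whereas sparse, unmatched observations suggest no change on ice.

Add a warm binding panel. Pretreat virus for two hours with inhibitor, buffer or an inactive control, and apply it for 20 minutes at 37°C. Wash and fix half the samples at once. Move the rest into medium with the same treatment for 100 minutes before fixing. Alongside these, run 20 and 90 minutes on ice with identical stock, dose and staining. Count total particles per cell, and report the fraction of capsids without envelope separately as penetration.

An immediate shortfall confined to 37°C means your heading should include attachment. A shortfall on ice at 20 minutes alone means the same, and you should shorten your cold assay. If particles go missing only during the chase, describe loss after binding. If no count drops, keep your assay and your heading.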